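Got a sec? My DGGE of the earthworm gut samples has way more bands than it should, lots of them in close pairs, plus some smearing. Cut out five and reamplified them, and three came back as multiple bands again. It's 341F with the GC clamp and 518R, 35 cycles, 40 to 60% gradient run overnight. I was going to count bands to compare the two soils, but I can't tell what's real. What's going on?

My best bet is PCR artifacts on top of a rich community. Close pairs are a known result of incomplete final extension, and 35 cycles encourages heteroduplexes and single-stranded products, which add bands and smear. An excised heteroduplex gives several bands on reamplification, although so does background DNA carried in the gel slice, so those three results aren't diagnostic.

Repeat with 25 to 28 cycles, about 1 to 10 ng of template, and a 30 minute final extension at 72°C. A touchdown from 65 to 55°C helps specificity. Then recondition by diluting the product tenfold into fresh mix and running three to five cycles, again with the long extension. Run old and new products side by side, with a cloned 16S insert amplified both ways. Bands that disappear are probably artifacts, and a doublet from the clone implicates the method.

If the clone still doubles, check that your primers have no degenerate positions and order an HPLC or PAGE purified clamp primer. If it stays smeared, use fresh denaturant solutions and 8% acrylamide at 60°C for about 16 hours at 60 to 70 V. Single-stranded smear can be removed with mung bean nuclease.

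Some extra bands will survive because one organism can carry several different 16S copies. These primers can also amplify eukaryotic 18S, so run DNA from gut-free worm tissue to spot host bands. When recutting, take only the band center, rinse it, elute overnight and reamplify a dilution for about 20 cycles. Clone anything that stays mixed.

I wouldn't use band counts as richness, since unrelated sequences also comigrate and rare taxa are invisible. Compare whole profiles instead, using at least five worms per soil, interspersed on the same gel, with Bray-Curtis distances and PERMANOVA. If diversity is the real question, send the same extracts for 16S amplicon sequencing.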